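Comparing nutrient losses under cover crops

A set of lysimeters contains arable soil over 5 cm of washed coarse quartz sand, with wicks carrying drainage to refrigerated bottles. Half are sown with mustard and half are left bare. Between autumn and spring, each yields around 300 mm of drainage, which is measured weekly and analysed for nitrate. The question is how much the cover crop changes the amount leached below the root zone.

Such records arise as rain displaces soil solution through the sand and into the bottles. They represent loss from the soil provided that the bed stores little of the solute. That condition can fail for strongly surface-active compounds such as PFOS, which accumulate at air-water interfaces in drained sand. Nitrate does not accumulate there, and clean quartz sorbs very little of it, so it travels with the water.

At a volumetric water content of about 0.07, a 5 cm bed holds only 3.5 mm of water. This is negligible beside 300 mm of drainage. The sand can stay, and the leachate can be interpreted in the usual way.

For each lysimeter, multiply the weekly nitrate-nitrogen concentration in milligrams per litre by the weekly drainage in millimetres. Sum over the season and multiply by 0.01 to obtain kilograms of nitrogen per hectare. Compare the planted and bare totals, treating each lysimeter as one replicate, and give the difference with a confidence interval. Use loads because the crop can change both concentration and drainage volume.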